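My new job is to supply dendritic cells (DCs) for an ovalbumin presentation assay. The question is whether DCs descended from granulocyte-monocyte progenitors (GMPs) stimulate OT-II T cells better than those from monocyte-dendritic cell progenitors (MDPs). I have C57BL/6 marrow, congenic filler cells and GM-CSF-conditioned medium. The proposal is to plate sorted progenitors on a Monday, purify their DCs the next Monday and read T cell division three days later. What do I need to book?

I need more incubator time first. In this system, MDP-derived DCs peak within a week, but GMP-derived DCs peak after the second week. That second Monday would leave me short of GMP-derived cells even from a perfectly good culture, and slipping to Wednesday would still miss the peak.

So I'll take MDP wells around day 7 and carry GMP wells for about three weeks, swapping half the medium for fresh GM-CSF medium every three to four days. Day 21 is a workable date, though the precise peak isn't established. At harvest I'll sort live CD11c+ MHC II-high cells, exclude fillers by their congenic marker and give the T cells equal DC numbers.

If I compare only week-old MDP progeny with three-week-old GMP progeny, any difference in stimulation could reflect culture age. By day 21 the two kinds of DC have nearly the same transcriptome, so I need MDP wells of that age too. I'll book T cells for day 7 and day 21, and make the lineage comparison between cultures of equal age.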